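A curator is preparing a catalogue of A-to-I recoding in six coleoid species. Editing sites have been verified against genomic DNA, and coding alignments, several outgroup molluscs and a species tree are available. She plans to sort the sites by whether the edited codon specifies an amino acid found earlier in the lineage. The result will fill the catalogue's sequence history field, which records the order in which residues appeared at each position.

Reconstruct the ancestral amino acids carefully, because every entry depends on them. Use genomically encoded sequences throughout. Inosine reads as G, so an uncorrected transcript assembly can place an edited residue in the alignment and create a false substitution.

Sorting by ancestry causes trouble when it is used to decide why editing persists. A restored residue shows that G was once tolerated, as both compensation and adaptation predict. That question requires bounding how many sites would prefer G if editability were worthless, then testing for the implied substitutions. Labs differ over coleoid replacement rates, so anyone pursuing it should check sensitivity to species choice and ancestral editing calls.

Here, however, the field records only the order of residues. No claim about fitness depends on it, and ordinary ancestral reconstruction answers exactly what is asked. The curator should proceed as planned.

1. Confirm orthology, align the proteins with their outgroups, and mask positions where the alignment is unreliable.
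2. Fit an amino acid substitution model on the species tree, and obtain the probability of each residue at each internal node.
3. Translate every site's codon twice, once with A and once with G.
4. Follow the lineage from the edited species toward the root. Mark the site as restorative if the edited residue matches a confidently reconstructed ancestor, and record that node.
5. Mark it as nonrestorative if the ancestors are confidently reconstructed and none matches. Otherwise, mark it as unresolved. Choose the confidence cutoff beforehand and publish it.
6. Repeat with plausible alternative trees and outgroups, flagging any entries that change.

Each finished entry should give the genomic residue, the edited residue, the ancestral states and their support. An edit that turns lysine into arginine, in a lineage whose ancestor encoded arginine, is correctly listed as restorative without any test of selection.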